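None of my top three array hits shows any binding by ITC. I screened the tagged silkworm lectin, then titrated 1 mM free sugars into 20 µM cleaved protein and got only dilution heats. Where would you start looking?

I would start with the sugar concentration. Lectins often bind free sugars with millimolar Kd values, which multivalency on an array disguises. Your titration ends at roughly 0.2 mM sugar in the cell, so a Kd of 2 mM would fill under a tenth of the sites. Try 50 mM sugar into 50 to 100 µM protein, dissolving it in the final dialysis buffer and checking the pH. Subtract a sugar-into-buffer run and fix the stoichiometry when fitting.

Next, suspect lost activity. Many silkworm lectins are C-type, so remove any EDTA and use HEPES saline with 2 to 5 mM calcium chloride. Cleavage can also cause aggregation or remove tag-driven dimerisation, which size exclusion will reveal.

The hits could also depend on the tag or the linker. Run a tag-only control, particularly if you used MBP and hit maltose-like glucans, and check that your free sugars match the complete printed glycans.

Before spending more protein, repeat the array with 0, 1, 10 and 50 mM free sugar, plus an unrelated sugar. Specific inhibition with a clean tag control supports real binding and suggests the ITC range. No inhibition points towards linker dependence, strong avidity or stickiness.

If the sugars are too expensive for this, use STD NMR, or SPR with cleaved lectin over immobilised glycan.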